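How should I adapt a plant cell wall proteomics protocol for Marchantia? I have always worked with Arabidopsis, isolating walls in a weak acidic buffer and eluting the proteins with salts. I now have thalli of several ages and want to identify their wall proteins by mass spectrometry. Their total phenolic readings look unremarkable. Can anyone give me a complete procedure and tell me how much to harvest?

The essential change is to put tris(2-carboxyethyl)phosphine (TCEP) in the buffer before you break any tissue. Otherwise, mature thalli can give almost black extracts, with oxidized phenolics attaching to your proteins. Gel filtration will not rescue them.

Your phenolic readings offer no reassurance, because Brachypodium extracts cleanly at similar levels. Dithiothreitol (DTT) is insufficient by itself, probably because little of it is in its reactive form in acid, where TCEP still works.

1. Make 5 mM sodium acetate containing 0.4 M sucrose and polyvinylpolypyrrolidone (PVPP), starting at 1%.
2. Immediately before use, add **10 mM TCEP, 20 mM DTT** and protease inhibitors. Bring the pH back to 4.6, as TCEP hydrochloride overwhelms this buffer.
3. Blend washed thallus tips in plenty of buffer for 30 seconds at 4°C. Spin at 30,000 g for 15 minutes. Repeat in acetate with 0.6 M and then 1 M sucrose.
4. Rinse the walls extensively with acetate on 25 µm mesh, grind them in liquid nitrogen and lyophilize them.
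5. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, both in acetate. Pool the extracts and desalt them.

Budget about 4 g of two-week-old tissue or 35–40 g of mature tissue per preparation. Try your oldest thalli first and let their yield set the harvest.

Light brown extracts are normal, since the phenolics are still present. Look for distinct, reproducible SDS-PAGE bands, and expect roughly 30–45% of identifications to be predicted wall proteins. Salts will not release covalently bound proteins. For complementary glycoprotein capture on concanavalin A, extract tissue at pH 7.4 with 5 mM TCEP, 20 mM DTT and PVPP.

Support for TCEP rests on paler extracts and workable proteomics in this one species. A gain in yield and the best dose are not established, so check color and bands yourself before scaling up.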